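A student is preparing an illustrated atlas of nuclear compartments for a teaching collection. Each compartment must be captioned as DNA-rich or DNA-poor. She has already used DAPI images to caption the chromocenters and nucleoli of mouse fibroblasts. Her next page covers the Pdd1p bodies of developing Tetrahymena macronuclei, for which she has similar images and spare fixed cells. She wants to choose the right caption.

Most people would first read the DAPI brightness.

**1. Why does that fail here?** It suggests depletion, yet these bodies stain intensely with anti-DNA antibody. Unlike nucleoli, they probably concentrate DNA.

**2. What should she do?** She should co-stain with anti-DNA and anti-Pdd1p antibodies, compare bodies with nucleoplasm, and confirm that DNase removes the DNA signal. FISH for an eliminated repeat adds support. Switching dyes is insufficient, because the unexplained bias might carry over.

**3. Which caption fits if those checks agree?** She should write "probably DNA-rich, although DAPI-dim," since the evidence is qualitative.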